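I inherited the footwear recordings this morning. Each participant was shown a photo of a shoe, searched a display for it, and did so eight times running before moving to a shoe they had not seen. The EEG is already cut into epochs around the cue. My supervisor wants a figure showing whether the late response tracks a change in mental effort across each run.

These cues are photographs, so I cannot assume a late positive component. A fading negative slow wave would push voltage upward, and I would wrongly report mounting effort. I'll first collapse repetitions and view mastoid-referenced Fz, Cz and Pz alongside a 475–700 ms map. If the wave is negative and frontocentral, I'll take its signed Cz mean and read a rise as shrinkage. The earlier N2 and N400 get their own scores. That label is still provisional, so I'll see whether searches speed up before mentioning effort.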